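Can collecting a cell change the property we collected it for? A fluorescent sensor for the signalling protein TC10 reads almost fully active in attached cells, but falls to baseline when trypsin lifts them from the dish. Proteins that switch TC10 off then seem to do nothing.

Muscle stem cells also change during collection. The digestion that frees them triggers stress enzymes, reducing their survival and ability to engraft, and later chilling comes too late. Both kinds of cell have responded before the experiment officially starts.

**Worked case.**

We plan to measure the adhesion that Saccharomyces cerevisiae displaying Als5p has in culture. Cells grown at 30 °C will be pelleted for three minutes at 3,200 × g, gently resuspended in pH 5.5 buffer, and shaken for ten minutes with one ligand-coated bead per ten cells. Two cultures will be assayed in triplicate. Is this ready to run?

Here too, living cells are physically disturbed on their way to the measurement, which may therefore record their reaction. Pelleting corresponds to lifting or digesting, and Als5p is the responder, probably clustering into strongly binding patches under force. Unlike the sensor's signal, adhesion rises, so the plan would overstate it.

Revise the plan, because a single spin and gentle resuspension can increase initial binding about 1.7-fold, with no vortexing. Buffer the growth medium at pH 5.5 with 50 mM MES and slowly pipette 1 mL of culture straight into each tube. Allow a buffer exchange only after a mock exchange in the culture's own medium matches cells that were never spun.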